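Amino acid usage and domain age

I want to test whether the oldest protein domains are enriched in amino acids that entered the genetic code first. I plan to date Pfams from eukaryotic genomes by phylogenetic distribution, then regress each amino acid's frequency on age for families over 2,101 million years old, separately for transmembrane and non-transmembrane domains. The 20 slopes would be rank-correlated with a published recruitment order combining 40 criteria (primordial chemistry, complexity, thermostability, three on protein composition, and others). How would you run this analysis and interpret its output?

My first question is whether the ranking is independent of what I'm measuring. Three criteria use protein composition, so some circularity is possible. But they are three of 40, and averaging them with the rest should mostly swap near neighbours in the order. They also describe composition, whereas I'm measuring its change with age. To manufacture a strong correlation, they would have to move several amino acids a long way, which seems unlikely. I'd rebuild the ranking without them and expect much the same answer.

Next I wonder what else distinguishes the oldest families. Early amino acids tend to be small and cheap, and conserved glycines can help homology detection, so function or detectability could produce a similar trend. Measuring every family in eukaryotic genomes avoids directly comparing prokaryotic with eukaryotic composition, and separating membrane domains removes a major source of variation. What remains limits a causal claim, but doesn't invalidate the enrichment test.

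I'd go ahead as planned, using bacterial and archaeal occurrences to resolve ages before eukaryotes. I'd give each family one mean composition, fit the 20 slopes within each class, and calculate Spearman's correlation with recruitment rank. Because frequencies sum to one, the slopes are linked, so I'd bootstrap whole families through the entire calculation. With 20 amino acids, a correlation of roughly 0.45 in magnitude is a useful guide to significance.

With age increasing into the past and rank one as the earliest recruit, a negative correlation means that older domains are enriched in early amino acids. I'd read that as support for the hypothesis, consistent with a lasting imprint of code evolution, though not proof of that cause. A correlation in only one class would need a direct comparison before I claimed that the classes differ. A null would be weak evidence against the recruitment order, given coarse dates and billions of years of substitution.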